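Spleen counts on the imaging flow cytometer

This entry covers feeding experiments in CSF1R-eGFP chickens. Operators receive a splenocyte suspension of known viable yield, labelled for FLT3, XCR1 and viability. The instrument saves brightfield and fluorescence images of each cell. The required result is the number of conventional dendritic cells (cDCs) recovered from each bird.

Most operators would first pick out green cells, but approximately 20% of cDCs barely glow or stay dark despite having normal surface CSF1R.

1. Retain all live singlets, so that dark cDCs remain available.
2. Gate the FLT3-high XCR1-positive cluster, because these markers identify cDCs independently of the transgene.
3. Multiply its fraction of live singlets by viable yield to obtain the total.
4. Score eGFP last, as a description only. Do this for every bird, because the 20% figure is provisional and unsuitable as a correction.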